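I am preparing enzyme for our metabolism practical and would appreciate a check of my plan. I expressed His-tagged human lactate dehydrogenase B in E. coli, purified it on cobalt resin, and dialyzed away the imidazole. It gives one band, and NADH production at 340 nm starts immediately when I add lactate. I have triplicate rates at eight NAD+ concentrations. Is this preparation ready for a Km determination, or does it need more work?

Go ahead with the preparation you have. Subtract the enzyme-free blank, take the earliest linear slopes at fixed, near-saturating lactate, and fit v = Vmax[NAD+]/(Km + [NAD+]). Make sure your concentrations bracket the fitted Km.

An additional borate wash matters for human UDP-glucose dehydrogenase made in E. coli, because its sugar-nucleotide site traps UDP-4-keto-xylose, producing a lag and misleadingly high Km values. Your enzyme is lactate dehydrogenase, which has no such site. Sharing a host, a tag and an assay wavelength does not give it that problem, so routine purification is sufficient.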